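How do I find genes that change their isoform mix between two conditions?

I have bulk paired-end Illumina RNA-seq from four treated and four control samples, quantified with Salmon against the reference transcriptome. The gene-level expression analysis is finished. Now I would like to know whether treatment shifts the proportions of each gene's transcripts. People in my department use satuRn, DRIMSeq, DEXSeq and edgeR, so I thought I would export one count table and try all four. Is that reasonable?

Most people share one table among packages, but no single input suits all four. Reads matching several isoforms make estimated counts extra noisy. Dividing by each transcript's quantification overdispersion helps edgeR, limma and DEXSeq's gene-level tests. However, it pushes false hits up satuRn's ranking, so satuRn needs raw estimates. DRIMSeq makes too many false calls either way.

With four replicates, satuRn will probably find little. The rewritten diffSplice is much more powerful and controls false discoveries in edgeR:

1. Run Salmon with Gibbs or bootstrap resampling, and install at least edgeR 4.6 and limma 3.64.
2. Import with catchSalmon and calculate `catch$counts / catch$annotation$Overdispersion`.
3. Make a DGEList with gene identifiers, then run filterByExpr, normLibSizes and glmQLFit.
4. Call diffSplice, not diffSpliceDGE, with those identifiers and your treatment coefficient.
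5. List transcripts with `topSplice(ds, test="t")`, where `ds` is that result.

Other labs report mixed results, so check yours. After division, ambiguous transcripts should rejoin the trend of biological coefficient of variation against abundance, and t-test P-values should be flat except near zero.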